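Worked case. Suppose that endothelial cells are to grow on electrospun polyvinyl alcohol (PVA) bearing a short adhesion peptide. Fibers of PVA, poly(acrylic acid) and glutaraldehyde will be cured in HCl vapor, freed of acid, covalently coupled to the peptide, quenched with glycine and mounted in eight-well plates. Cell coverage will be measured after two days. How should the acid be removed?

Leftover aldehyde raises the question of toxicity, but the glycine quench provides for that. A subtler issue is the extraction of a material whose function rests on a minor component. Extraction removes weakly bound substances along with the unwanted ones. Indeed, peptide blended into such fibers before spinning leaches away if water or medium comes first, and retaining it calls for an initial 12 hours in 1 M NaOH.

A wash can only remove what is already present, however. Here the peptide arrives after the acid has gone, and covalent bonds will hold it through later rinses.

Ordinary washing is therefore correct. Rinse the cured membranes in several changes of water, then in coupling buffer until the pH matches that of fresh buffer. Couple the peptide, quench, rinse and mount as planned.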